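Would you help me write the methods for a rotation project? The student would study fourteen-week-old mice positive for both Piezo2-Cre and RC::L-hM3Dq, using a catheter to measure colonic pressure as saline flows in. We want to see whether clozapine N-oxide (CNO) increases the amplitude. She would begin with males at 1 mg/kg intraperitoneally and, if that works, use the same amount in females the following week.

A rise in amplitude would come from CNO exciting cells that carry the engineered receptor hM3Dq. Your cross puts that receptor in Piezo2-lineage cells all over the body, while the catheter reports only on the colon. Good male recordings would therefore conceal the danger: 1 mg/kg kills young adult females of this cross. Much smaller doses, above roughly 0.01 mg/kg, cause labored breathing in females, as does intrathecal CNO.

Have her work with Piezo2-Cre animals that lack the hM3Dq allele. She should add 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry to 20 µL of saline and inject the colon's muscle wall in four places over 1 cm, 3 cm from the anus. After two months, she can record, give 2 mg/kg CNO intraperitoneally, and record again with an eye on breathing. Postmortem, mCherry should appear in T13–L2 and L6 dorsal root ganglia, but not L4.

Expect normal breathing and detectable sensitization in males alone, without ruling out a slight female response. Include males as positive controls, test the sex-by-treatment interaction, and schedule surgery two months before her rotation.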